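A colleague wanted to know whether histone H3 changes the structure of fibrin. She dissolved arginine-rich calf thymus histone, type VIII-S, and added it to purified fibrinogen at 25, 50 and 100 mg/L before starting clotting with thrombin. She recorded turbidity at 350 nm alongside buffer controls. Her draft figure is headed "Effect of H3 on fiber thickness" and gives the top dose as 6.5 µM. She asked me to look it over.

Most people would divide 100 mg/L by 15.3 kDa, just as she did. But H4 is also arginine-rich, and core histones purify together. Expect this powder to be mainly H4 and H2 variants with little H3. If H3 were a tenth of the mass, her stated dose would be ten times too high, and other histones could explain any effect.

To answer her question, she should repeat the assay with recombinant or individually purified H3. The existing curves should be labeled as mixed core histones in mg/L, with the lot number. Even "H3-enriched" claims too much.

The expected composition rests on one laboratory's work, so she should check her bottle by LC-MS/MS, grouping variants by family and counting shared peptides once. A 15% SDS-PAGE gel with purified standards will help reveal whether H3's short tryptic peptides were undercounted.

Her clots cannot identify the powder, because it can either thicken or thin fibers. She also needs electron microscopy before putting thickness in the heading.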